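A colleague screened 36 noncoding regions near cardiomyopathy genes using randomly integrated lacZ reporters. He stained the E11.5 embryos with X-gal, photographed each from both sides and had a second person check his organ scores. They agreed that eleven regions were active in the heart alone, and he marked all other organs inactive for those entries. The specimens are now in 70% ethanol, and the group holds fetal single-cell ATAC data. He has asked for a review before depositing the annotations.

The heart calls can stand, but the liver negatives need sections. Two observers can miss the same liver signal in an apparently clear embryo, probably because the liver is naturally coloured and directly underlies the heart. The frequency of such misses is unknown, so he should check as follows.

1. Revisit the photographs, assessing liver separately from heart and keeping its negatives provisional.

2. Select every heart-positive region, however tidy its pattern, plus regions accessible in liver. For the latter, depth-normalise and log-transform the signal of each region's strongest overlapping peak, then z-score across cell types. Flag those peaking in liver populations, erythroblasts included. This only guides selection, since accessibility is a modest predictor of activity.

3. Keep xylene out of embedding, and tell any histology service so in writing. It can dissolve the very stain being sought. From 70% ethanol, use 80%, 95% and three changes of 100% ethanol, followed by paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0. Each bath lasts 20 minutes.

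4. Cut at 5 µm through heart and liver, preferably dewaxing and mounting without xylene as well. Use bright-field images without counterstain to find blue product, and haematoxylin and eosin to identify the tissue.

5. Require stain within liver cells on at least two sections. Inspect the round, dark erythroblasts in the sinusoids, because the active cells need not be hepatocytes. Compare with a nontransgenic embryo and confirm that the original heart stain survived processing.

6. Section additional embryos whenever a new domain appears. His random integrations need three independent embryos in agreement, whereas targeted insertions would need two. Deposit positive/scorable counts with the examination method, and label unsectioned liver negatives "not detected in whole mount".

Any confirmed liver activity is added alongside the heart annotation. Nothing here implies that his forebrain or limb scores need routine sectioning.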